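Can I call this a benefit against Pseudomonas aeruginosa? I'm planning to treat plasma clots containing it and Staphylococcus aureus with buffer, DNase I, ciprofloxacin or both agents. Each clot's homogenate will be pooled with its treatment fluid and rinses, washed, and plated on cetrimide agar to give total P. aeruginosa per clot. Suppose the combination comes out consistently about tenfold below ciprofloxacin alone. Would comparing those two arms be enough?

Compare the two totals directly, and read a clear fall as a benefit against P. aeruginosa.

The comparison gets difficult when an enzyme leaves counts unchanged or pushes them up. DNase I does raise S. aureus counts in these clots, probably by separating clusters that would each have formed a single colony. Before rejecting an enzyme on that kind of result, you would consult the enzyme-only arm and check that all the plated suspensions were equally dispersed.

Your supposed result goes the other way. Separating living cells can add colonies, but it cannot remove them, so breaking up Pseudomonas microcolonies would not account for a drop. Nor could the missing bacteria simply have floated out of the clot, since you plate the fluid and rinses with it. Changes in clot weight don't enter a whole-clot total either.

You therefore need no extra dispersal work for this claim. Calculate the difference in log counts between the combination and ciprofloxacin alone, give its confidence interval across independent clots, and report that DNase I improved the treatment against P. aeruginosa.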